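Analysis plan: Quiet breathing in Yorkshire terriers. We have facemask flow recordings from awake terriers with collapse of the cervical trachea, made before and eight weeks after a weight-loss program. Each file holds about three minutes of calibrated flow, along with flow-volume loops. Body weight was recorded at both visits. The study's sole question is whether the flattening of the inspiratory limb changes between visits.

Most analysts would begin with the flow-volume loop and a conventional index of flattening, and we will do the same.

That choice falls short when the target is severe bronchial collapse during expiration. Such dogs can breathe out quickly at first and then produce a prolonged tail that moves hardly any air, so the abnormality needs flow-time and volume-time plots. Our question concerns only the inspiratory limb. An expiratory tail forms no part of that limb, while an inspiratory plateau carries much of the breath and is plainly displayed against volume.

1. An analyst unaware of visit order will check the zero-flow baseline and discard stretches with mask leaks, panting, coughing or movement.

2. The analyst will select five to ten steady breaths per recording, applying the same rules at both visits, and mark the start and end of each inspiration.

3. We will integrate inspiratory flow to obtain inspired volume and plot flow against that volume.

4. For each breath, we will divide peak inspiratory flow by the flow at half the inspired volume. We will also read flow at 25% and 75% of inspired volume and express each as a fraction of peak. A rounded limb can also peak near its middle, but a broad plateau keeps all three flows close to the peak.

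5. We will take each dog's medians at each visit and report the paired changes with confidence intervals. The dog will be the unit of analysis.

6. We will report tidal volume, breathing rate and absolute peak flow alongside the shape indices, because excitement and effort can alter a quiet breathing loop. Overlaid loops will let readers check that the numbers reflect visible changes.

Our conclusions will concern inspiratory loop shape. We will make no claim about whether these dogs also have bronchial collapse.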